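It is easy to take a negative PCR on cat faeces to mean that the cat has no intestinal parasites. However, extraction kits can deliver inhibitors along with the DNA, holding back amplification until an infection goes unseen. Washing the faeces beforehand helps, and added control DNA exposes remaining inhibition. Any test can be undermined by material that enters with its target.

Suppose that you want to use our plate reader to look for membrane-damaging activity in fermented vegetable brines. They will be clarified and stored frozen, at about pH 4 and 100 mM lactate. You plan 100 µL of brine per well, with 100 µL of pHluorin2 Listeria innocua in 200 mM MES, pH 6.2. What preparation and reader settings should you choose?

Your brine, like the faecal extract, delivers a whole mixture to the detector. The sensor cells take the place of PCR, and acid and lactate are the likely interferents. Culture supernatant of similar composition can dim pHluorin2 and erase its two excitation peaks even in this buffer. Why is unknown, and for brines we can only suspect it. Whereas PCR inhibition hides positives, a collapsed spectrum can also create them, so the usual 400/480 ratio could misclassify any jar.

We likewise advise treating the sample and then checking every reaction, though your treatment is neutralization. Bring the brines to pH 6.2 with NaOH. Scan a few with sensor cells, both raw and adjusted: if acidity is the trouble, adjustment should restore the peaks. Then incubate your plates for 30 minutes, including untreated cells and a 10 µg/mL nisin control. Set emission to 520 nm and excitation to 400, 440 and 480 nm. Accept ratios only where F440 is less than (F400 + F480)/2, and check the pH of failing wells before repeating them.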